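Does a tool named for one cell type act only in that type? One mouse GFAP-CreER line, used to remove genes from glia, also reaches a few cells lining the skin's blood vessels. With certain deletions, those cells produce cancers. Finding them takes a deliberate search with a vessel stain. A marker, in general, is known to exclude only the alternatives that someone has examined.

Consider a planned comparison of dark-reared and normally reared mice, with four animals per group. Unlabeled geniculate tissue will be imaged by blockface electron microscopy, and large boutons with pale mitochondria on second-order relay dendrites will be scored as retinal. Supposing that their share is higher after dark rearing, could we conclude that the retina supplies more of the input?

The conclusion hangs on one description fitting only one population. Where it fits two, a change in either is attributed to the one the investigator had in mind. Here the description stands where GFAP did, and the overlooked vessel cells have their counterpart in F2 boutons, the terminals on interneuron dendrites. A gain in these inhibitory contacts could be published as a gain in retinal input.

The result would therefore show only a higher share of putatively retinal boutons. F2 boutons are of comparable volume and can contain pale or ambiguous mitochondria, although findings vary between laboratories and the overlap should be checked in both groups. Take every pale or ambiguous bouton regardless of size, and follow its surface through consecutive sections. One that is both postsynaptic and presynaptic is F2. Trace the remainder, rejecting those from interneuron dendrites and accepting those from axons with consistently pale mitochondria. Argue for a greater retinal share only if the difference survives, however the unresolved boutons are assigned.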